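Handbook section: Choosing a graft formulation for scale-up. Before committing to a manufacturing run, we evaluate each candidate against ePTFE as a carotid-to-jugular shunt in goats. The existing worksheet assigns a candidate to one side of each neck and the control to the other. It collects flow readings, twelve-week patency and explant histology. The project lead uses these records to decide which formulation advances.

1. Revise the worksheet so that each goat receives one graft, with material and side randomized, and size the groups for an unpaired comparison. Candidates and controls can both constrict jugular outflow. Without a spared vein, brain edema can end an animal's participation by about week four.
2. For goats already grafted twice, agree on neurological humane endpoints and scan both veins weekly. Refer bilateral narrowing promptly to the veterinarian, because an open graft does not show that the brain is draining. Head swelling or neurological signs require emergency attention.
3. Examine the brain, venous anastomoses and outflow veins after early deaths. Otherwise, a formulation may be rejected for clotting that never occurred.
4. Recalculate patency using all implants before ranking candidates. Removing animals lost to stenosis hides poor outcomes and could send the wrong formulation to manufacturing.
5. Review our scans and losses after each cohort. The supporting evidence is limited and laboratories report conflicting outcomes, so confirm how far this risk applies to our animals.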